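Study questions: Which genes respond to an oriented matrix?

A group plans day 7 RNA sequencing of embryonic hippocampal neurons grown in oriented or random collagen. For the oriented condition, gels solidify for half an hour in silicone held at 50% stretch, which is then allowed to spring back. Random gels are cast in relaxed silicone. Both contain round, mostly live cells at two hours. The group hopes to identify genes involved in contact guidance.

**Why might sequencing mislead?**

Releasing after setting can kill most neurons within three days, so expression differences could reflect injury and selective survival.

**What should change?**

They should recast and release as fibrils emerge, after about five minutes at room temperature, then allow 30 minutes at 37 °C. The same strain then aligns collagen and spares neurons.

**What should precede RNA extraction?**

They should compare both conditions by live/dead and metabolic assays from day 3 onward. Two-hour stains miss delayed death, and its extent is only qualitatively known.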